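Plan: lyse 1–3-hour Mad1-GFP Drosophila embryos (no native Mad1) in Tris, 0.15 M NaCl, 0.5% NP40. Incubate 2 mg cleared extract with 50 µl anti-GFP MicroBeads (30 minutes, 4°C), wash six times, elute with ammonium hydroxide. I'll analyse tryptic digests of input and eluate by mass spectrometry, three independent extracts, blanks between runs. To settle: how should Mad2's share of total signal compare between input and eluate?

Let's follow a Mad2 molecule through the procedure. In the embryo it may be free, engaged in checkpoint signalling, or clasped around Mad1 in its closed conformation. That last complex persists through interphase as well as mitosis, so we don't need to catch embryos with an active checkpoint. With no native Mad1, every such complex carries GFP.

At lysis, our molecule is diluted into near-physiological salt and mild detergent. It spends 30 minutes in the cold meeting beads, then sees six changes of buffer. Could it let go? Mad2 loosely docked on another Mad2 may well wash away, but the core molecule has its safety-belt segment wrapped around Mad1, and release requires a slow structural rearrangement. Much of that pool should stay until ammonium hydroxide elutes it. We would need to lose nearly all of it to erase enrichment, because the washes remove the vast majority of other protein.

Could it instead be sticking to GFP or the beads? Some yolk proteins, ribosomal proteins and chaperones will, and we would want a GFP-only pull-down before naming new partners. Mad2, though, is a fairly scarce protein with an established, tight site on Mad1, so nonspecific binding should contribute little to its recovery. Background and shed antibody will dilute its share without plausibly reversing the comparison. As a rough illustration, if we recover 10 µg from 2 mg while keeping a quarter of the Mad2, its share rises fiftyfold.

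We should therefore expect Mad2 to make up a much larger share of total signal in the eluate than in the input, plausibly by tens to hundreds of times, rising alongside Mad1. It may be undetectable in the complex input digest, in which case we should report the enrichment as a lower bound.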